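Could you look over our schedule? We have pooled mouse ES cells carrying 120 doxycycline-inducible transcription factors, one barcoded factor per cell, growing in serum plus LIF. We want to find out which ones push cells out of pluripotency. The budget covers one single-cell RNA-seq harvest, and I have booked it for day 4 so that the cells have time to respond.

Move your booking to about 24 hours after adding doxycycline. Potent factors reshape the transcriptome within 12–24 hours, even with LIF present. Their cells then divide more slowly and die more often while undifferentiated neighbors keep multiplying. If a factor costs one doubling daily, expect about half its relative representation to remain on day 1 and only a sixteenth on day 4. Your best candidates could become too scarce to test. Confirm the timing beforehand by inducing a few known strong and weak factors separately and following markers, counts, and death.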